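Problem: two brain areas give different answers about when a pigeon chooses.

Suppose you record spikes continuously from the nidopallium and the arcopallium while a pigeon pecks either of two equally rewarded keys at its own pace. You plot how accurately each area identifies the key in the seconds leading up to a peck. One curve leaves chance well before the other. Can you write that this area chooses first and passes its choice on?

That conclusion could rank the areas by how slowly their activity changes while appearing to rank them by when they decide. Lining trials up on an action forces the outcomes apart at that instant. In a simple, unbiased random walk, the gap stretches backward over the time the walk takes to forget its position, even when it cannot forecast the outcome. How far this explains real neural curves is an open question, as accumulation or a lasting preference could also produce them.

First, and most importantly, find out whether either area predicts. Step through the entire session at a constant interval, count spikes in the preceding window, and label the counts with the next key pecked. Train and test on different blocks, with no peck supplying labels to both. Score all test windows together. Keeping only those near a peck, or sorting them by distance from it, rebuilds the original problem. Set each area's score against its peck-locked curve and against a guess that uses no spikes, such as the bird's usual key in the training blocks.

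Next, try a simulation. Fit each area's dynamics, generate activity whose pecks are released by an independent gate, and process it like the real data. This shows what rise those dynamics can give, which scrambling labels cannot, because scrambling wipes out the alignment effect as well. A match still leaves true prediction possible.

Finally, compare relaxation times. Cluster each area's activity into states, count transitions using bins much shorter than its memory, and calculate how quickly the starting state stops mattering. If the earlier area is also the slower one, its lead may reflect that alone.

Credit an area with prediction when its constant-interval score beats the spike-free guess. Otherwise report that it classifies pecks, and leave out the claim that it chooses first.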